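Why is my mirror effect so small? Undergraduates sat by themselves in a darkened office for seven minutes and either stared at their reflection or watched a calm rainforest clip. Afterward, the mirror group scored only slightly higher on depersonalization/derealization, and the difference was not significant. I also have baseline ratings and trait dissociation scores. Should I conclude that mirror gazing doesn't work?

Small gaps can arise when both groups become detached. Passively watching nature footage alone in dim light can raise depersonalization/derealization in average and high dissociators, masking the mirror's effect.

Estimate your rainforest group's change from baseline at low, average, and high trait scores. If it rose, your null result cannot show that the mirror failed. Rerun with controls reading a neutral factual article, keeping the office, lighting, and duration identical. Reading can still increase absorption and is only lightly tested, so score absorption separately and verify that readers' detachment stays level.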